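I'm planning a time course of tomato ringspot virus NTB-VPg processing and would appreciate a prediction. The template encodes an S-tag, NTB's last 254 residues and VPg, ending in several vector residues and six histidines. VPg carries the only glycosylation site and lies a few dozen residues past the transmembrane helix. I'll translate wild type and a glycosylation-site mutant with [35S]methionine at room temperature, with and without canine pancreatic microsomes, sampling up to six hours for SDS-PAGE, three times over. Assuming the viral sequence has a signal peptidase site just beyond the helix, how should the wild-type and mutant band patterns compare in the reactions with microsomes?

Let's draw the protein with its long N-terminal region outside the microsome and VPg inside. Cleavage just beyond the helix separates the large, heavily labelled fragment from the only glycosylation site.

If we ended up misled despite good controls, what could be responsible? Both constructs share the histidine tail, so neither would reveal its effect on orientation. But orientation depends mainly on the helix and nearby charges, and this mostly uncharged tail is dozens of residues away. Reversal is unlikely, and wild-type glycosylation would confirm that VPg enters the lumen.

We could more easily miss the released VPg fragment, which is small, carries little label and may run with the dye front. We would then see identical cleavage products and might wrongly conclude that only unglycosylated protein gets cut.

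So we expect both reactions to show unmodified precursor at roughly 35 kDa, with wild type alone adding a glycosylated band roughly 3 kDa higher. Over time, both should accumulate the same N-terminal product, roughly 26–28 kDa, with no glycosylation shift. Only the small C-terminal fragment will differ, running higher when glycosylated in wild type, and we would need a Tricine gel to resolve it.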